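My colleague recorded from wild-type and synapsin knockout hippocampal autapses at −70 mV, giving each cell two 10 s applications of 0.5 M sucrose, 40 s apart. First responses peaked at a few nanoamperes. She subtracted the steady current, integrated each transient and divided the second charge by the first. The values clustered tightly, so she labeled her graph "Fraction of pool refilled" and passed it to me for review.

The label claims more than the recording shows. Sucrose can drive up access resistance, leaving less driving force for the second response and making recovery look incomplete. Tight clustering offers no protection, because an artifact shared by all cells is reproducible too. The rise may be around twofold, although that figure has little independent support and she should establish her own.

I asked her to look for a test step immediately before each application. Step size divided by peak capacitive current gives the access resistance. If she checked only at break-in and at the end, she could have missed a reversible rise, and she needs new recordings with a −5 mV step 100 ms ahead of both pulses.

She should tabulate both resistances and their ratio by genotype. Wherever current I times uncompensated resistance R is appreciable against the driving force V, she should test her conclusion by reanalyzing traces rescaled as I/(1 − IR/V), using magnitudes.

The graph should read "Relative recovery of sucrose-evoked charge at 40 s." Her genotype comparison can stand if resistance changes and current sizes are similar.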